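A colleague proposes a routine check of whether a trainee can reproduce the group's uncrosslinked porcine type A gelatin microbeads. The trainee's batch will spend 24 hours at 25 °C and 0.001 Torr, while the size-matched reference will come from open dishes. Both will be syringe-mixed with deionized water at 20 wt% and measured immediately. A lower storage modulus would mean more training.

This plan could fail a competent trainee. Heat-free high vacuum is enough to make the beads several times slower to wet, so they hydrate and stiffen later than the reference. Resting both powders in water for an hour before mixing would remove that handicap, as the two drying routes then give comparable stiffness. However, this check concerns immediate performance. Have the trainee's batch and the reference both dried in open air for 24 hours, at 25 °C and about 25% relative humidity, and judge the work on that comparison.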